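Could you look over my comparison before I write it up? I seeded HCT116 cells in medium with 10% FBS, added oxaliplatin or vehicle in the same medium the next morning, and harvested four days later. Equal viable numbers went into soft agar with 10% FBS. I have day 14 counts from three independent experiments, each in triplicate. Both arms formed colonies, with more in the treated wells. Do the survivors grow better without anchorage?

Your vehicle arm is the right baseline, and you can analyze the counts you have.

An additional control is needed when cells spend the days before harvest in reduced serum. That history can suppress colony formation by untreated cells even in agar containing full serum, making survivors appear to have gained an ability the line already had. Your cells were in 10% FBS from seeding onward, so the vehicle arm is both the serum-matched control and the full-serum control.

For each well, divide colonies by viable cells plated. Average the triplicates, then subtract vehicle efficiency from treated efficiency within each experiment. Report the three differences, their mean, and a confidence interval, treating the independent experiments as your replicates. Use the same colony size cutoff in both arms.

If the increase is consistent and the interval supports it, conclude that the surviving population forms colonies in agar more efficiently than vehicle-treated cells. These counts leave open whether oxaliplatin changed the cells or selected those that already grew well.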